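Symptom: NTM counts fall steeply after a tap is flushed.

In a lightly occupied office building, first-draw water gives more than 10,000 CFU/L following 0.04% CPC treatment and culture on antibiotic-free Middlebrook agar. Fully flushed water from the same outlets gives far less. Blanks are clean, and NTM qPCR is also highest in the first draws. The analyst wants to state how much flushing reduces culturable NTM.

The customary calculation divides one raw count by the other, but it assumes that both plates are equally selective. Standing water can carry so many competitors that those escaping CPC outnumber NTM colonies ten to one. Flushing tends to raise the NTM share, so raw counts exaggerate the reduction. Neither clean blanks nor matching qPCR establishes colony identity.

Check: Measure heterotrophic plate counts and disinfectant residual at both stages. Several thousand heterotrophic CFU/mL suggests trouble, though no firm threshold exists.

Remedy:

1. Subculture a random selection of at least 10% of colonies from each sample, taking more where NTM are scarce.
2. Bead-beat the isolates and run MALDI-TOF with a mycobacterial library and positive control.
3. Log NTM, other organisms, unidentified isolates and failed subcultures separately. Stain unknowns for acid-fastness or sequence them.
4. Multiply presumptive CFU/L by the fraction of analyzed isolates confirmed as NTM. Each tap and flush stage needs its own fraction.
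5. Recalculate the reduction from the adjusted values.

If adjusted first draws are low while qPCR is high, NTM may be masked. Label those cultures compromised and the reduction uncertain.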